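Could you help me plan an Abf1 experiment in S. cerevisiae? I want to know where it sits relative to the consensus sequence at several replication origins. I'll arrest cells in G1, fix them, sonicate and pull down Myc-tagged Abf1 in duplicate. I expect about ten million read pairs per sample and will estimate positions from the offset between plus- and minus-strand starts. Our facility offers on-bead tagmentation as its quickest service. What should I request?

Request standard ligation-based ChIP-seq libraries. Your estimate depends on plus-strand 5′ ends lying to the left of Abf1 and minus-strand ends lying to the right. Ligation retains that arrangement. On-bead tagmentation of fixed, sonicated yeast chromatin leaves many ends on the opposite side, which lowers resolution. Most of the evidence concerns Ume6, and Abf1 appears to behave similarly. How far this would displace an individual call has not been established.

Here is the plan.

1. Shear the chromatin to 100–500 bp and carry out your Myc immunoprecipitation.
2. Have the facility ligate adapters onto the ends produced by shearing. State this explicitly on the order, since it matters more than the other choices.
3. Select strong, isolated Abf1 motifs across the genome and draw a separate 5′-end profile for each strand. View both 200 bp and 2 kb, because broad shoulders can go unnoticed at the smaller scale.
4. Measure the gap between the two strand peaks and shift each strand inward by half of it. A gap of 120 bp, for example, would call for 60 bp shifts. Take the summit at each origin as your position.

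The facility may offer more Tn5 or a commercial preparation. The first does little to the shoulders, and the second shrinks them only somewhat while leaving the sequence bias.

If the quick service matters for future work, submit half of each duplicate for each preparation, with matched size selection and depth. Around the isolated motifs, subtract background, add the plus ends on the right to the minus ends on the left, and divide by all ends. Stay with ligation if tagmentation is consistently higher. If both are similarly low, tagmentation will do for positions, though sequence bias remains possible. If both are high, look at background, clustered sites and read processing.

For near-base spacing with little shouldering, request ChIP-exo 5.0, which ligates the first adapter before exonuclease trimming. Otherwise, order the ligation libraries.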